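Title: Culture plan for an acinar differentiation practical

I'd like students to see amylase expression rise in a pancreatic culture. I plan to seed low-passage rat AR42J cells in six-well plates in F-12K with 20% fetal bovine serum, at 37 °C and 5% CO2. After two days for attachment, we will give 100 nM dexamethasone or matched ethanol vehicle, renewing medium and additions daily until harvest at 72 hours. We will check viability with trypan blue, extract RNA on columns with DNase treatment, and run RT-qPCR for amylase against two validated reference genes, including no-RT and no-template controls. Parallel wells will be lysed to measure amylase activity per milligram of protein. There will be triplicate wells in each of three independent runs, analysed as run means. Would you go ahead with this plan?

The signal begins as amylase messenger RNA, becomes enzyme stored in secretory granules, and eventually leaves the cell. AR42J cells respond to glucocorticoids by becoming more acinar, and 100 nM dexamethasone for 72 hours is a suitable exposure for both transcript and protein to accumulate. Steroids in 20% serum could raise the baseline slightly, but both groups receive the same serum, and daily renewal maintains a much stronger stimulus in the treated wells.

The most obvious loss is secretion. Enzyme released into the medium is discarded at each change, so the lysate reports stored amylase and underestimates total production. That would matter if the aim were a synthesis rate. Here no secretagogue is added, dexamethasone favours granule storage, and the transcript measurement is unaffected by enzyme export. Amylase could also enter the assay from bovine serum, but ordinary rinsing before lysis should leave little compared with the content of these cells.

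Cells themselves could be lost, since AR42J grows in loosely attached clusters. Two days of attachment reduces that risk, and both readouts are normalised to the material recovered. The same normalisation handles the slower proliferation expected with dexamethasone. Increased protein per cell might soften the rise in activity per milligram, but is unlikely to erase it, because amylase should increase disproportionately.

On the RNA side, pancreatic ribonuclease is a conceivable threat, although cultured cells lysed directly in denaturing column buffer are far more forgiving than whole pancreas. Genomic DNA could be counted as transcript, but DNase treatment and the no-RT controls address that. A steroid effect on the denominator is covered by the two validated reference genes, while trypan blue would reveal substantial toxicity.

None of these risks seems likely to hide the induction or create a false one, and the two readouts have largely different weaknesses. Confidence is high that students will see a rise, although its size may differ between RNA and activity. The practical should go ahead as planned.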